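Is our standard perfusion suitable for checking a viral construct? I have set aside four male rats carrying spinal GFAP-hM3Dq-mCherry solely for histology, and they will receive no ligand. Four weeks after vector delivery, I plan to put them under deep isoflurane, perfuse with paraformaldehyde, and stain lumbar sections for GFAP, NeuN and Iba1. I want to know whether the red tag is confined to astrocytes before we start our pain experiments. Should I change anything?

Your standard perfusion is fine. There is a situation in which isoflurane spoils work with this construct, and it arises when CNO is given during the anesthetic and sensitivity is measured afterward. Male rats dosed while deeply anesthetized and left untouched do not show the mechanical hypersensitivity that follows awake dosing, although they have recovered by the time of testing.

Your four rats get no ligand, and you are asking only where the receptor is expressed. The tagged protein will have accumulated over weeks, and a few minutes of terminal anesthesia will not change which cell types contain it. There is no activation for the anesthetic to interfere with.

Confirm a surgical plane of anesthesia, perfuse, post-fix and section as usual. Take confocal stacks from several sections per rat, since astrocyte processes wrap closely around neurons and can seem to overlap them in a flat image. Count the proportion of mCherry-positive cells that carry each marker, and include sections without primary antibody to judge background. Go ahead and book the perfusions under your existing protocol.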